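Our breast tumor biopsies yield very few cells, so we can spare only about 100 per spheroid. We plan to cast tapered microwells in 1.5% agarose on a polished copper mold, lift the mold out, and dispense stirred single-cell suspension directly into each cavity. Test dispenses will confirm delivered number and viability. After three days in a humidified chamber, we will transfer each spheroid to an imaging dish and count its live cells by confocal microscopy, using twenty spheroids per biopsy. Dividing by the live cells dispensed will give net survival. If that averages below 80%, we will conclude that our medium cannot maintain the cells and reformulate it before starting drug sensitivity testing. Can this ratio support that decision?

The ratio measures live cells recovered in a transferred spheroid per live cell dispensed. To blame the medium for a low value, other causes of missing cells must be small compared with the 20% allowance.

Sampling error comes first. Random delivery of 100 cells varies by about 10 per well, which falls to roughly 2% across twenty wells, and the test dispenses cover systematic delivery error. A spheroid of this size is only about 70 to 100 µm across, so a hypoxic core is implausible and confocal counting is feasible. Humidification limits evaporation. Division could mask some death, but that is consistent with measuring net survival.

Next, cells can be alive yet uncounted. A biopsy suspension contains a mixture of cells, and those that adhere poorly may never join the spheroid or may be shed during transfer. If 90% survive and 85% of those reach the dish, the result is about 77%, and an adequate medium fails. Averaging more spheroids does not remove this bias.

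Finally, cells can die for reasons unrelated to the medium. The agarose is cast as a hot aqueous solution against copper, whose surface oxidizes and can release ions into the gel. Lifting out the mold leaves those ions behind. Dissolving just one nanometre of copper over one square centimetre releases about 14 nmol, which would give nearly 50 µM in 0.3 mL of gel. The actual release is unknown, and medium would dilute and bind some of it, but a few nanometres could bring exposure into a toxic range. The cells then rest against that gel for three days. Viability at dispensing would miss this injury, and the final count would look just like failure of the medium. A reformulation richer in protein might even seem to help simply by binding copper.

As planned, therefore, the ratio cannot support the decision. The wells should be cast on an inert mold, such as a fully cured silicone replica, and the live cells left in each well after transfer should be counted and added to the spheroid count. Only if that total still averages below 80% is reformulating the medium a reasonable next step.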